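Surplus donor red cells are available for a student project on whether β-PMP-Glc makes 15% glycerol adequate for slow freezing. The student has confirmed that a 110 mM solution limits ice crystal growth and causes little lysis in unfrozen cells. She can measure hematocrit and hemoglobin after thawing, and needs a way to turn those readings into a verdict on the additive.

Give the cells ten minutes with the additive at room temperature before cooling, and measure its effect across several exposures. The reason follows from what the readings contain.

A thawed sample of volume V and fractional hematocrit h contains V(1 − h) of supernatant. With supernatant hemoglobin concentration s and total concentration c, the escaped fraction is V(1 − h)s/(Vc). Hence percent integrity is I = 100 × [1 − (1 − h)s/c], and the additive's effect is Δ = I(additive) − I(glycerol).

The glycerol term barely depends on preincubation, but the additive term depends on it strongly. Expect Δ around +10 to +20 after 5–10 warm minutes, and around −10 to −20 after chilled or absent incubation. Neither preliminary assay reveals this reversal.

Consequently, determine Δ at 0, 5, 10 and 30 minutes, warm and cold, with paired controls and identical slow cooling. Repeat above and below 110 mM, because half the dose can produce negative Δ. The window has limited support and no established mechanism, so choose from these measurements, then check methemoglobin.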